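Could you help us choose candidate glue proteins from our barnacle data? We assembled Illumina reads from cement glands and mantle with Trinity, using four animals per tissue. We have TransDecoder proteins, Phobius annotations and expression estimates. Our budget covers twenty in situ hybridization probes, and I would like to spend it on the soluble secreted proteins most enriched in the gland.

Settle the protein starts before ranking, because an abundant glue protein could otherwise miss your list entirely. TransDecoder sometimes begins upstream of the real start codon, and Phobius may then report the displaced signal peptide as a membrane helix.

First, make sure Phobius has seen every ORF, including the 5′-partial ones. Collect those lacking a signal peptide whose first helix begins within roughly 70 residues. That window is untested, so widen it if rescues are still frequent near the limit.

Next, shorten each protein so that it begins at the closest methionine upstream of the helix, and run Phobius again. Keep the edit only when a signal peptide emerges. Sequences without such a methionine remain unresolved.

Then pool the rescues with your original positives, remove proteins that still contain helices, and rank by gland enrichment.

Before ordering a probe for a rescued candidate, confirm its cleavage site with SignalP and check that homologs begin near its new start. A trimmed membrane anchor can pass for a signal peptide.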